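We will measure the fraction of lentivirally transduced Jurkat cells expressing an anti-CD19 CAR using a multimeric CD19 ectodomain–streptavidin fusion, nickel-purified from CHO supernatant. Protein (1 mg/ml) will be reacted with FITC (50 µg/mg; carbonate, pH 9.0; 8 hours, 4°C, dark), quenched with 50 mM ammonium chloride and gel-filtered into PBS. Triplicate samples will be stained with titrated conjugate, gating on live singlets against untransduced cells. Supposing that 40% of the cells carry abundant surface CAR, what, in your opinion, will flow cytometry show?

The step worth checking is whether FITC could modify enough lysines to spoil the CD19 surface that the CAR recognises. Your 50 µg/ml FITC is about 130 µM, against roughly 20 µM fusion subunits, assuming around 50 kDa of polypeptide each. That supplies six or seven dyes per subunit. With incomplete reaction in the cold and competing hydrolysis, I would estimate that one to three attach, spread over the amines of both CD19 and streptavidin.

Some binding sites may be hit, but losing a strongly positive cell would require most of the probe to be inactive. Even if a third of the CD19 arms were independently disabled, about 90% of tetramers would retain at least two working arms. Eight hours at pH 9 and 4°C is also mild for a disulfide-bonded ectodomain, and titration should accommodate a modest loss of activity.

Nor should the probe run out. As a rough example, 200,000 cells with 40% carrying 50,000 CARs each present four billion receptors. Just 0.1 µg of tetramer supplies about 300 billion molecules, a large excess. Even partial occupancy would put tens of thousands of fluoresceins on each positive cell, comfortably above Jurkat autofluorescence.

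I expect a distinct FITC-positive population of about 40% of live singlets, with the remainder overlapping the untransduced control. The percentage should rise to a plateau near 40% as you titrate upwards, so use the concentration on that plateau that gives the best separation from background.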